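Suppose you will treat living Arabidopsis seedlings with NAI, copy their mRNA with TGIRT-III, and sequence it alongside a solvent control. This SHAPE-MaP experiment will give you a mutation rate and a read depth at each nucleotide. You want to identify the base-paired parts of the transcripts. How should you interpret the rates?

**1. What is the usual reading, and where does it fail?**

Usually all bases share one scale, and low reactivity is read as pairing. But in this system, treatment raises the mutation rate least at adenine, normally a strong SHAPE responder. A quiet adenine therefore need not be paired. The evidence is limited, and the cause is unknown.

**2. What should you examine before normalizing?**

At positions with at least 1,000 reads, plot cumulative mutation rates for each base, treated and control. If adenine keeps pace, proceed normally. If it lags, compare the bases at known unpaired, accessible sites, such as those in ribosomal RNA. Weak adenines there point to the assay, while normal ones point to real pairing or protection elsewhere.

**3. If adenine lags, when can you call a quiet, adenine-rich region structured?**

Averaging preserves the effect of composition, so compare it with other regions again without adenines. Keep the call if it stays quiet. Count its adenines as support only after seeing unpaired adenines respond in your data.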